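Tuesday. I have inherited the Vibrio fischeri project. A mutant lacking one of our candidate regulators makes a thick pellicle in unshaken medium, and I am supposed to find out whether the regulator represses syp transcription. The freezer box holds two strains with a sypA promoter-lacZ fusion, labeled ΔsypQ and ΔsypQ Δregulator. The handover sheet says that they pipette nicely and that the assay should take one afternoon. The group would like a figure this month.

The pellicle belongs to a strain with working sypQ, but neither reporter strain has that glycosyltransferase. I can't assume its absence affects both equally. Blocking synthesis might make the promoter sensitive to a regulator that hardly matters otherwise. The precedent is slim and the mechanism unproven, so I need to measure it.

My first job is therefore to move the fusion into wild type and the single regulator mutant. Those two will carry the conclusion.

I'll run them alongside the freezer pair, all unshaken, because shaking could hide the effect. I'll homogenize everything in each vessel and see whether aliquots match. If they do, Miller units will serve. Otherwise I'll lyse completely and express activity per total protein for all four.

The figure needs fold changes and absolute differences for both backgrounds, plus the regulator-by-sypQ interaction from a two-way ANOVA on logged activities.

What if only the ΔsypQ pair differs? I'll remake the strains in case of stray mutations, and if it holds, I'll call it background dependent. Then I'd try cellulose deletions and a cellulose reporter, since the thick pellicle would still need explaining.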